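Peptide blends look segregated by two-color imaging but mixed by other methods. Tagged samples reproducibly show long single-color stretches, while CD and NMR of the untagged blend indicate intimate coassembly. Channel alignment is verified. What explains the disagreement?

My best bet is that the tags are causing the segregation. You imaged tagged molecules and took spectra of untagged ones, and a fluorophore is large enough to change a short peptide's charge, packing and assembly rate. The possibilities, in order, are these:

1. The tagged peptides sort themselves. Dyes can stack or favor their own kind, producing colored stretches even within a well mixed fiber. Swap the dyes between the peptides, since each may respond differently to each dye, and compare both the mean and spread of per-fiber correlation. A shift means neither assignment can be assumed to represent the untagged blend. Reduce labeling to 0.1 to 1%, and if necessary use more hydrophilic dyes on a short spacer away from the assembling region, though distance alone is no guarantee.

2. The samples have different histories. Imaging often involves dilution and surface adsorption, and tagged stocks may contain seeds that grow into single-color blocks. Dissolve everything together in a disaggregating solvent such as HFIP, dry it down, and assemble all samples identically before diluting at the last moment.

3. The spectra overstate the mixing. Nonadditive CD shows interaction, which can also come from separate fibers bundling, and solution NMR mostly sees monomers and small oligomers. Intermolecular contacts by solid-state NMR would be much stronger evidence.

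4. Photophysics exaggerates the contrast. FRET can darken the donor wherever acceptor is plentiful, making a mixed stretch look single-colored. Bleach the acceptor there and see whether the donor appears.

The quickest test is to run CD on the exact tagged blend you image, beside an identically prepared untagged one. A shift toward the weighted sum of the separate components implicates the tags. An unchanged spectrum doesn't clear them at low loading, because the untagged majority dominates the signal.

Alongside that, image a single peptide doped with both of its own colored versions, premixed as monomers. Stretches there cannot come from sorting between your two peptides, so they expose a dye or preparation artifact.

If the blend's stretches survive low loading, a dye swap and matched preparation, take the segregation seriously and settle it by solid-state NMR on an isotope-labeled, dye-free blend. If the peptides differ in mass, try hydrogen/deuterium exchange by mass spectrometry on untagged fibers first. Peptides that exchange differently alone should converge when well mixed and stay distinct when segregated. Until then, I would provisionally favor coassembly.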